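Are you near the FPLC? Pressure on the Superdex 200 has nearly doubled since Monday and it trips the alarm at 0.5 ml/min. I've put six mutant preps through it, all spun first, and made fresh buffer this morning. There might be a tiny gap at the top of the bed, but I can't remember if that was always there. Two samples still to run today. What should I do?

I can't look at it myself, but my bet is a clogged top filter from aggregated protein, which spinning doesn't fully remove. Hold the samples on ice and don't raise the alarm limit.

First replace the column with a union and run at 0.5 ml/min. If pressure stays high, change the inline filter, then check the tubing and flow restrictor. If it drops to normal, it's the column, though a move to the cold or added glycerol would also raise the pressure.

For the column, replace the top filter if you have a spare. If that isn't enough, wash with one column volume each of water and 0.5 M NaOH, then water and at least two volumes of buffer, until the pH is back to normal. Use about 0.2 ml/min for a 10/300, staying under the limit, which makes it an overnight job.

Mark the bed height now. If there is a gap, lower the adaptor until it just touches the bed, and check peak shape with acetone or a standard. A growing gap or persistently poor peaks means repacking or replacement.

Run today's samples only if the pressure recovers and the bed holds steady. Otherwise borrow a column, or keep them at 4°C overnight and concentrate them tomorrow. Put them through a low-binding 0.22 µm filter just before loading.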